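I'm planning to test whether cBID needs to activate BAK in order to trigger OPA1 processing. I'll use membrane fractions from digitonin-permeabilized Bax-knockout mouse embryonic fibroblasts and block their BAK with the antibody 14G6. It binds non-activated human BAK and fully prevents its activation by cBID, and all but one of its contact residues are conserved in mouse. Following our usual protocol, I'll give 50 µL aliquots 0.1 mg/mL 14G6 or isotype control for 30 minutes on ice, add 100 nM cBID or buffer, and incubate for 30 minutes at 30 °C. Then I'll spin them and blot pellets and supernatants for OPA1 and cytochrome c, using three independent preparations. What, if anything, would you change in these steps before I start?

With Bax deleted, these membranes depend on BAK for permeabilization, so blocking it is a sensible way to ask whether cBID has a separate route to OPA1. The inference needs a nearly complete block, however, because a little active BAK can activate more and release much of the cytochrome c.

The dose looks reasonable, since 0.1 mg/mL IgG is about 670 nM and should comfortably exceed BAK. Digitonin treatment leaves the outer membrane accessible, and preincubation on ice allows binding before activation. Thirty minutes at 30 °C should permit release and OPA1 cleavage, while the buffer and isotype samples cover processing caused by handling. I see no reason to alter those steps.

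What troubles me is that the antibody's blocking activity is established for human BAK, and these fibroblasts make mouse BAK. Conservation of all but one contact sounds reassuring, but binding energy is unevenly distributed across an epitope. One changed side chain can remove a central interaction or obstruct the fit. If the antibody was raised in a rodent, tolerance would also have favored recognition of precisely what differs from the host protein. I can't establish failure from that, but I wouldn't assume cross-reactivity, and adding more antibody may not compensate.

If binding fails, cBID will release cytochrome c and trigger OPA1 processing in both antibody groups. Your cytochrome c blot would expose the failed block, but three preparations would leave the question unanswered. Simply adding human BAK to the present cells would not help, because their mouse BAK would remain available to cBID.

I would therefore use Bax/Bak double-knockout fibroblasts expressing human BAK at a near-endogenous level, keeping your incubations as written. Before the three replicates, run one pilot to confirm that cBID releases cytochrome c and induces OPA1 processing with the isotype, while 14G6 holds release at the buffer level. Preserved long OPA1 under that block would then support a requirement for BAK activation. I think poor inhibition of mouse BAK is more likely than not, and I'm fairly confident the human BAK cells will give you an interpretable answer.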